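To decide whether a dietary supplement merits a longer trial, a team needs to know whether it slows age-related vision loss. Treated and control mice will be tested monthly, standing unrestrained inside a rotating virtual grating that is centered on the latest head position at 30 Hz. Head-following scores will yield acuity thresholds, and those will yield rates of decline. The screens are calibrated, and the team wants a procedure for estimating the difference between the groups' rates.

Each rate comes from thresholds, and each threshold assumes that a mouse stops following because it cannot resolve the stripes. Immediate recentering introduces another reason to stop. A head movement abruptly magnifies part of the grating, the apparent looming can startle the mouse, and the startle displaces the grating again.

Write measured acuity as true acuity minus a loss b from this agitation. The measured slope is then the true slope minus the rate of change of b. If reactivity changes differently between groups, the error survives the comparison. Its size is unknown, so prevent it before collecting baselines.

Averaging N positions spreads a sudden displacement over N frames. Therefore, center the grating on the mean of the last 20 positions, leaving rotation and scoring angles untouched. That number is provisional, because the loop has only been described qualitatively. Log head and center in live mice, and extend the average until shifts no longer set off repeated jerks.

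Freeze that window across groups and months. Then fit acuity against age for each mouse and compare the groups' mean slopes.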